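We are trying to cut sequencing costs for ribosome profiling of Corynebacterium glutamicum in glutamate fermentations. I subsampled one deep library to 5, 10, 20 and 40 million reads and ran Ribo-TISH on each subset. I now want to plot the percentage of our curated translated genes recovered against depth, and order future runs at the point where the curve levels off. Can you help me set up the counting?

Draw three curves, because a single one based on shared stops or any overlap could level off while most genes remain unrecovered. Ribo-TISH tends to report short stretches within bacterial genes, and even the shortest in-frame stretch carries the gene's stop.

At every depth, run the following on coding coordinates, setting `F` to 0.01, 0.7 and 0.9 in turn:

`bedtools intersect -u -s -f "$F" -r -a curated.bed -b subset_orfs.bed | wc -l`

Plot each count as a percentage of the curated genes. Base your budget on the 0.7 curve, where gene and prediction must each span 70% of the other. This is a customary allowance for differing starts rather than a proven best value. Add a shared-stop condition if frame matters.

If the curves lie close together, the predicted lengths are probably reasonable. If the loose curve sits far above the others, browse the genes responsible for nested fragments or overlapping neighbors. Should fragments persist at full depth, try a bacterial caller such as DeepRibo or REPARATION and redraw the curves before ordering.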